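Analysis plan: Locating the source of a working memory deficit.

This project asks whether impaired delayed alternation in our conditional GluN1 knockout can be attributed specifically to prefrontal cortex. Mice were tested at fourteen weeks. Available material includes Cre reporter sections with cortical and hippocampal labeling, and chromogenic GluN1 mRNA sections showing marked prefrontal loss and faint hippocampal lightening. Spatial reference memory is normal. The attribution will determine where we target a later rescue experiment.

The attribution depends on whether hippocampal neurons retain their receptors, so we will first count cells with and without NMDA currents. Faint lightening can accompany loss in around half the neurons, because the stain is nonlinear and expressing cells probably obscure negative ones in packed layers. The surviving population may also sustain reference memory. Support for that magnitude is sparse, and we will not assume it applies to our line.

1. **Sampling.** We will sample reporter-labeled hippocampal subfields and both superficial and deep prefrontal layers, since even obvious regional loss can be uneven. We will use several knockouts and floxed controls at fourteen weeks. Reporter counts will only guide sampling, because labeling requires one recombination and knockout requires two.
2. **Sample size.** We will use n ≈ 3.84p(1−p)/d². An expected fraction p of 0.5 and a margin d of 0.15 require about 43 independent cells per estimate, and more if cells cluster by mouse.
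3. **Recording.** Spontaneous excitatory currents will be collected near −77 mV in magnesium-free solution containing 15 µM glycine and GABA receptor blockers.
4. **Scoring.** Positive cells retain slow events in 20 µM NBQX that 50 µM D-AP5 then abolishes. Negative cells show only fast events, all eliminated by NBQX.
5. **Validation.** Essentially all control cells must be positive. Negative cells must have clear baseline events, with the twenty largest over two minutes rising and decaying faster than those of positive cells.
6. **Estimation.** For each site, we will report negative cells over cells tested, the mouse count and an exact binomial interval, with allowance for clustering. These estimates concern synaptic receptors.

If the interval excludes substantial hippocampal loss, a prefrontal interpretation gains support. Otherwise, hippocampus remains a candidate contributor, and the rescue design will address both regions. Without recordings, we will report possible substantial mosaic deletion and leave the attribution open. Reference memory will be reported as preserved task performance.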